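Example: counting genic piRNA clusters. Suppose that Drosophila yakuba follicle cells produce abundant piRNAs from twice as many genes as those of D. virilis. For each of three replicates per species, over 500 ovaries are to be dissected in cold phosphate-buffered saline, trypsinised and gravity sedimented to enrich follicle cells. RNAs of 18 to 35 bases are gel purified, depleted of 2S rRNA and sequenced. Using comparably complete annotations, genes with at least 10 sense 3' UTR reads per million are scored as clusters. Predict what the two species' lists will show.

For the lists to mislead you, some step would have to lose or dilute follicle cell piRNAs much more in one species than in the other, so it is worth following the material through.

Cold saline slows metabolism and leaves cells intact. Trypsin digests surface and matrix proteins, but the piRNAs are inside the cells, bound to Piwi, and should change little during a short digestion. Sedimentation is the likeliest place for a species difference, since ovary size and ease of dissociation could affect both yield and germline carryover. Lower yield alone disappears in reads per million, and 500 ovaries supply ample material. Carryover does dilute the signal, as would a larger transposon piRNA pool, but a gene at, say, 100 reads per million needs tenfold dilution to drop off the list. A plausible difference of roughly twofold would mainly move borderline genes, and your producers are abundant.

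The gel and depletion steps could also act unevenly. The 30-base 2S rRNA falls inside your size window, so failed depletion in D. virilis would consume much of that library. However, 2S is highly conserved across Drosophila, so the same complementary oligonucleotide should work in both, and it has no reason to remove piRNAs from many unrelated 3' UTRs. The window comfortably includes both species' piRNAs. It also admits some sense mRNA fragments, but these should be a minor background in promptly handled cells, and are recognisable because they lack the piRNA length peak and 5' uridine bias.

With comparable annotations, you should therefore see about twice as many genic clusters in D. yakuba as in D. virilis, consistently across replicates. Genes near the cutoff will keep the ratio from being exactly two, but the shorter D. virilis list will reflect the real biological difference.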